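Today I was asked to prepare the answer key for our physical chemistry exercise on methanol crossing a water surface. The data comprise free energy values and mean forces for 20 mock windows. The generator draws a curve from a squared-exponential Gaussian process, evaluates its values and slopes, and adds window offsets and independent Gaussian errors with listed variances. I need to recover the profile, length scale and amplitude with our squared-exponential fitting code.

I will fix the noise at the listed variances and learn only the two kernel parameters. With real trajectories I would hesitate, since residuals there also contain kernel mismatch, numerical error and hidden correlations. Sampling variances alone can then force the length scale down, and I would infer one noise variance for the values and another for the forces.

Here, though, the curve was drawn from the very kernel family I am fitting. The added errors are independent and their variances are known, so nothing remains for extra noise to explain.

That makes the job routine. I will build the joint covariance of values and slopes, put the listed variances on its diagonal with tiny jitter, and marginalize the window offsets. Then I will sample the length scale and amplitude under broad priors and average the predicted curves.

Finally, I will overlay the generating curve, aligned to the same zero. If it disagrees badly, I will look first for a coding mistake, such as a reversed force sign.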